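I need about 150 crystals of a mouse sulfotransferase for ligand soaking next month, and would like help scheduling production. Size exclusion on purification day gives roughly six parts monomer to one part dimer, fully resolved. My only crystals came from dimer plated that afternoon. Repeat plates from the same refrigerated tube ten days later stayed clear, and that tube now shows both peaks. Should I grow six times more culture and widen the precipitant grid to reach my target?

First retry the original condition with newly separated dimer. Your tube changed composition during storage, so a wider grid could waste protein on the wrong problem. You may not need more culture either, since a few cold days can turn a minority dimer into the majority.

On purification day, keep half the batch at 4 °C and several mg/mL. Fractionate the other half and run that repeat immediately, with matched monomer drops alongside.

For at least the next three days, inject identical samples of the stored half and calculate dimer area over combined monomer and dimer area. Stop if aggregation increases or recovery declines. This enrichment is documented only thinly, so let your measurements set the culture size. Stored mass multiplied by the plateau fraction estimates your dimer supply before losses.

Schedule production for the plateau. Prepare plates first, then separate, concentrate and dispense the dimer in one session. Flash-freeze spare aliquots immediately, and check one on the column after thawing before relying on them. Log time since elution for every plate, and never top up from refrigerated or recombined pools.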